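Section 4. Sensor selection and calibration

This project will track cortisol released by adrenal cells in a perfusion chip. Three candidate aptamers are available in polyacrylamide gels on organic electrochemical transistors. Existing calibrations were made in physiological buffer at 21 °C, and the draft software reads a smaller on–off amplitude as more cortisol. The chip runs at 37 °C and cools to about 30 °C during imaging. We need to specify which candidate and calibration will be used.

The software's rule will remain provisional until polarity is measured from 30 to 37 °C. A signal that falls at 21 °C can vanish or rise when warmer, despite continued binding, apparently because the aptamer refolds differently. Cortisol's neutrality is no reason to discount responses, as capacitance evidently carries the signal even in dilute gels at this salinity.

Each candidate will contribute three gels, with matched nonspecific DNA controls, at 21, 25, 30, 35 and 37 °C. After blanks stabilize, ascending doses will incubate for 15 minutes each. We will analyze R = ΔV − ΔV₀, the signed amplitude change from the same-temperature blank. Responses clearly above controls will be fitted separately by temperature to R = Rmax·c/(KD + c), where c is free cortisol and KD is apparent.

Nulls and reversals will trigger intermediate temperatures, calorimetry to check binding, and impedance to check capacitance. We will adopt a candidate that remains strong without changing sign over 30 to 37 °C, or else heat the sensor during imaging. Supporting evidence covers only two aptamers, so no reversal temperature is presumed.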